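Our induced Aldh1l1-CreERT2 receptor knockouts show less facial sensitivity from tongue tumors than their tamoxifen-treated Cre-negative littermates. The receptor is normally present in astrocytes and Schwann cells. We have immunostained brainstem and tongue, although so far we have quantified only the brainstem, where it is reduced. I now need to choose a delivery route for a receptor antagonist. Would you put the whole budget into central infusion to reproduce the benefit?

Tongue nerve staining can fall with this driver because Schwann cells there can express Aldh1l1. Your benefit could therefore be peripheral, and central infusion might miss it.

Before spending, co-stain tongue for Aldh1l1 and S100, and compare background-subtracted receptor intensity within S100 outlines between genotypes, averaging by mouse. Expect a decrease, although the precedent covers only one protein. Unchanged staining calls for a nerve recombination test. Then pilot both local tongue and central delivery. Receptor loss alone cannot locate the behavioral effect, and ganglionic glia and liver also remain candidates.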